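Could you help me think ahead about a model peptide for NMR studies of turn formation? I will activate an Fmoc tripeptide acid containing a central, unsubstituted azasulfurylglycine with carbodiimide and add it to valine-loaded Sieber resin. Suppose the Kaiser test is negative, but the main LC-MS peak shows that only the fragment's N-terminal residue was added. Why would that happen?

Most people would recouple, but the shortened chains have no amine left. This deletion is known from one related fragment on Rink resin and depends on the sulfonyl-bound hydrazide nitrogen being unsubstituted. The mechanism is unsettled. Deprotonation there may trigger it, or the fragment may cyclize while contaminating N-terminal amino acid couples instead.

Check your acid for that impurity. Then remake the fragment as its Alloc-protected tert-butyl ester, install Fmoc on that nitrogen with Fmoc-OSu, release the acid with TFA and couple. Continue once LC-MS shows all three residues attached.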